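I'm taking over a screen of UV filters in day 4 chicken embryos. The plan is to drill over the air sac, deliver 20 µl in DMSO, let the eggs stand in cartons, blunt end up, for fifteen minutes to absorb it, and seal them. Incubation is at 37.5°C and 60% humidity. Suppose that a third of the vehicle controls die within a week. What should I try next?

Before replacing any ingredient, I should examine the step where nothing seems to happen. Letting a dose soak in also keeps it, at full strength, against whatever lies nearest. If that is something fragile, the carrier can do harm however innocent its cargo.

In a standing egg, the nearest thing is probably the embryo, which floats to the top of the yolk beneath the air sac. A few minutes in that position is said to raise mortality, although neither the size nor the cause of the effect is established. Our quarter of an hour could cost controls and persuade me to abandon a usable solvent.

My first change will therefore be to drop the soak. With the wax already molten, I'll inject one egg, seal it and put it on its side within seconds, before starting the next. It will stay horizontal in the incubator. I'll pilot this with about twenty vehicle eggs alongside uninjected ones, hoping for losses of no more than roughly a tenth by day 18. If they remain much higher, I'll check for pierced membranes and any remaining delay in laying eggs down, and only afterwards reduce the volume.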